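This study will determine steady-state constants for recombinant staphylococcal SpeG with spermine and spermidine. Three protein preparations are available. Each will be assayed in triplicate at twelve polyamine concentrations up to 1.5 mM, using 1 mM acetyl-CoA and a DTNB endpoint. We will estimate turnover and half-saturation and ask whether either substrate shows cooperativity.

The primary analysis will use only reactions in which enzyme remained with its polyamine throughout dilution and acetyl-CoA was added last. Polyamine binds SpeG allosterically as well as catalytically. Initiating with polyamine-free protein can depress efficiency about a thousandfold and produce spermine cooperativity that primed enzyme lacks.

Storage stocks will therefore contain 4 mM polyamine, and 40× working stocks will contain 0.4 mM. After twentyfold dilution into twice each target concentration, enzyme will be pre-incubated and then mixed with an equal volume of 2 mM acetyl-CoA. Because no waiting time is established, we will increase it until rates plateau.

Concentrations will include the approximately 10 µM carryover. Wells substantially exceeding 10% consumption will be repeated with less time or enzyme. We will fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), with S the polyamine concentration and K its half-saturating value, and compare against n = 1. Millimolar K or sigmoidal spermine data will trigger a handling review, although spermidine may remain cooperative.

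Priming's own contribution is uncertain, so unprimed controls will match in detergent, temperature, enzyme and acetyl-CoA.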